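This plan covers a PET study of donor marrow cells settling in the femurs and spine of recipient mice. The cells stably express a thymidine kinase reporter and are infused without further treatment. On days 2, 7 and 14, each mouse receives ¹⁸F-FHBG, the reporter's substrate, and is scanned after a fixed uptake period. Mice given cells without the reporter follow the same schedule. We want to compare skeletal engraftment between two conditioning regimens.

Skeletal uptake will be analyzed in the usual way, after subtraction of tracer background.

Bone signal needs special handling when cells are preloaded with ⁸⁹Zr-oxine or ⁶⁸Ga-oxine. Those cells release radiometal as they die, and it circulates and accumulates in bone, imitating engraftment. Such experiments call for a chelator from before infusion through the last scan, with deferoxamine for zirconium and deferiprone for gallium.

Our cells carry no radiometal. They trap a freshly injected fluorinated substrate through their own enzyme activity, so dying cells have no metal to release and a chelator would have nothing to clear. None will be given.

We will draw femoral and vertebral regions on CT, avoiding spillover from gut and bladder, and express decay-corrected uptake as percent injected dose per gram. We will subtract the mean of the reporter-negative mice for the same region, day and regimen. Regimens will be compared using a mixed model with regimen, day and their interaction as fixed effects and mouse as a random effect. Differences will be reported with confidence intervals.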